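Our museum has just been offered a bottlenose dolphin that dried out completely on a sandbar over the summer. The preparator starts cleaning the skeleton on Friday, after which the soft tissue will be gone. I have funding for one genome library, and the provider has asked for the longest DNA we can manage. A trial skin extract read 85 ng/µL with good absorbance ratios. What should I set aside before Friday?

Save deep muscle from below and behind the dorsal fin, and freeze it in bags at −20 °C, leaving out the ethanol. Cut enough for repeated extractions, since yields are often small and erratic.

Your skin readings establish amount and purity, but they cannot predict length. In a dried carcass, muscle DNA can be less fragmented, probably because it was shielded from sunlight. The evidence is thin and mixed, so measure the DNA integrity number of both tissues by automated electrophoresis, and let that decide which gets your one library.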